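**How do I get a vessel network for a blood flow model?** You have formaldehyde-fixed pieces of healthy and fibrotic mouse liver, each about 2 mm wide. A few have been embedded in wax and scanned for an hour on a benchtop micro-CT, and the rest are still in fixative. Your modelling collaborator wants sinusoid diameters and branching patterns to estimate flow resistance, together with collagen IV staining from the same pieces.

First establish that you can follow sinusoids between slices. Liver can contrast weakly with wax, and thresholding a noisy volume creates false branches and breaks real ones.

Rescan a narrow, unstained paraffin core for many hours, with drift correction and phase retrieval. Laboratories get mixed results, so verify the channels against stained sections of that core.

If they remain indistinct, freeze-dry the reserved tissue so that air outlines them. Settle conditions on spares. Acidify with acetic acid, wash in phosphate-buffered saline and then ultrapure water, dehydrate in ethanol, snap-freeze and lyophilise to constant mass in an ethanol-tolerant dryer. Scan it unstained, held rigidly in a dry, closed, thin-walled holder. Then rehydrate and embed in paraffin for H&E and immunostaining, checking your antibody against a conventionally processed neighbour.

Warn the modeller that dried pieces can fall to about 30% of their volume, or two-thirds of their length. Architecture is largely retained, but resistance depends steeply on diameter, and absolute dimensions remain unvalidated. Measure each piece before and after drying, and exclude cracks from the network.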